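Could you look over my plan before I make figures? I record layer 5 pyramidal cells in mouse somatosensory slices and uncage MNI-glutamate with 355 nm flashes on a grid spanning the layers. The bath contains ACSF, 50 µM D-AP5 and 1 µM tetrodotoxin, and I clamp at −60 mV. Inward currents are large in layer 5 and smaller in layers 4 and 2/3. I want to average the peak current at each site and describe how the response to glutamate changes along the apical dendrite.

Your plan is sound. Uncaging maps can mislead when they measure synaptic input from cells that the flash must drive to spike. Parvalbumin (PV) interneurons fire first and appear to stop some excitatory neighbors from firing, so input reads low by an amount that varies with layer. Those experiments call for briefly silencing PV cells with halorhodopsin.

Your bath contains tetrodotoxin, however, so neither interneurons nor excitatory cells can spike. You are measuring glutamate acting directly on the recorded cell, and there are no presynaptic spikes to lose. Silencing would add nothing.

Go ahead with the usual analysis. Subtract the preflash baseline, average the repeats at each site, and measure the peak of the direct current, which should begin within about 3 ms. Align the grid with an image of the filled cell and plot amplitude against distance from the soma. Keep flash energy constant and monitor series resistance. Describe the result as the response seen at the soma, because it also depends on cable filtering and on how much dendrite lies under each spot.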